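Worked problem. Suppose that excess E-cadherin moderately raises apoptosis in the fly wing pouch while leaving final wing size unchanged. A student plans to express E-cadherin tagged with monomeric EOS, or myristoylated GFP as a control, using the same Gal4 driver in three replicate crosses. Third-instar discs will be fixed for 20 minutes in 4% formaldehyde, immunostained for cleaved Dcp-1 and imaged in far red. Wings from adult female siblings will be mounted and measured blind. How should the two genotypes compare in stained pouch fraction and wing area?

The obvious expectation is that discs expressing E-cadherin will have more cleaved Dcp-1 staining than controls, while the adult wings will be the same size. Cleaved Dcp-1 marks cells with active effector caspase, so a moderate increase in apoptosis should appear as a larger stained fraction of the pouch. This is compatible with normal wings because the disc regulates its growth, and surviving cells can divide to replace those lost.

One thing that could undo the comparison is that the genotypes carry different fluorescent proteins. EOS converts from green to red under violet light, so it might add signal to the apoptosis channel in the experimental discs alone. For that to matter, the converted protein would have to be excited and detected at the settings used for the antibody. Red EOS absorbs most strongly near 570 nm and emits near 580 nm, whereas far-red dyes are typically excited at about 640 nm and collected above 650 nm. EOS absorbs almost nothing at that excitation wavelength, and neither does GFP. Even if some conversion occurred, it would not appreciably increase the stained area.

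The rest of the design supports a direct comparison. Both genotypes express a membrane-associated protein from the same driver and receive the same standard fixation. Scoring a fraction of the pouch allows for variation in disc size, using only females removes the sex difference in wing area, and the three crosses provide independent replicates.

The straightforward prediction holds. The E-cadherin discs should show a moderately higher Dcp-1-positive fraction of the pouch than the myristoylated GFP discs, and adult wing area should be about the same in the two genotypes.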